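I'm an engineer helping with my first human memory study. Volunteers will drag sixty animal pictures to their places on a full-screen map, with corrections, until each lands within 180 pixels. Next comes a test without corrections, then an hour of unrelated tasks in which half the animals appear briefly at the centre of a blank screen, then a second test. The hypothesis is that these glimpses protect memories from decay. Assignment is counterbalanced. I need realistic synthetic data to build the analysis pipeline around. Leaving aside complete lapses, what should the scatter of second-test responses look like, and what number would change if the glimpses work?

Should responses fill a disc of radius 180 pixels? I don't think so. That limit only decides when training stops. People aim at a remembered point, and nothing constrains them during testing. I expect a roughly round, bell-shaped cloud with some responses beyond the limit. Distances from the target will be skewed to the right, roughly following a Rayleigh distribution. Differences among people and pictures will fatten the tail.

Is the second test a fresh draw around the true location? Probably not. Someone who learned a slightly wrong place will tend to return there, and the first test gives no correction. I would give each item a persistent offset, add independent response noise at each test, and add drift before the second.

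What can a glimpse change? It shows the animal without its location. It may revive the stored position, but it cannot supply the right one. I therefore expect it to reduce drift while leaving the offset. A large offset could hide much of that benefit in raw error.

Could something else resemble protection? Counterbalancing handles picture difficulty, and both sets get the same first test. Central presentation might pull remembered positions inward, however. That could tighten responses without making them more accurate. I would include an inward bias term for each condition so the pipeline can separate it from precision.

Which number isolates drift, then? Would subtracting first-test error do it? No, because distances discard direction. An animal placed 120 pixels off that then slides 50 pixels sideways ends up 130 off, registering only 10 pixels of forgetting. Useful glimpses could look useless. Subtracting the coordinates instead cancels the offset.

With a tolerance as loose as 180 pixels, I would expect second-test responses to form a roughly Gaussian cloud around each person's own first-test placement, usually nearer to it than to the true location. Generate the data that way.

For each animal, compute drift as sqrt((x2 − x1)² + (y2 − y1)²) from its two placements. For each volunteer, subtract mean glimpsed drift from mean unglimpsed drift, and test those differences against zero. Protection should make them positive.

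Make that the primary score, and keep distance from the true location alongside it, since a stable memory can be wrong. Before comparing real conditions, pool them and confirm that drift is smaller than target error for most volunteers.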